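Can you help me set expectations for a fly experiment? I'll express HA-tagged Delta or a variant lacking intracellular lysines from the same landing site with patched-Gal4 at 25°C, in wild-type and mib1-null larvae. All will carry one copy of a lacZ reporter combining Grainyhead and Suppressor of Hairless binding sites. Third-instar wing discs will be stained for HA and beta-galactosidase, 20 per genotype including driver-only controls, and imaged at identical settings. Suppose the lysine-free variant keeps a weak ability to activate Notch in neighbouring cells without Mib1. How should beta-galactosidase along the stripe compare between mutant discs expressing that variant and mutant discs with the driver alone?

Let's draw the baseline first. Without Mib1, endogenous ligands signal very poorly, so our driver-only discs should have small wing pouches and little reporter activity, apart from spots such as sensory clusters where Neuralized acts.

Could overexpression light up the reporter without Notch? We would need something to overcome Suppressor of Hairless repression specifically along the stripe. Grainyhead alone doesn't do that efficiently, Gal4 has no intended binding sites here and is present in our controls, and Delta is a membrane ligand with no evident direct route to this enhancer. A false stripe is therefore unlikely.

Could cis-inhibition hide the signal? It may well silence the cells making the most variant. But at the sharp posterior edge, those cells touch neighbours that make none and remain free to respond. This should shape the pattern without erasing it, especially as the reporter is sensitive and beta-galactosidase accumulates.

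So we expect modestly more beta-galactosidase along the stripe in variant-expressing mutants than in driver-only mutants, which should have no corresponding band. We should look for a narrow line beside the HA domain, most clearly at its posterior edge, and measure there, since the stripe's centre may stay dark.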